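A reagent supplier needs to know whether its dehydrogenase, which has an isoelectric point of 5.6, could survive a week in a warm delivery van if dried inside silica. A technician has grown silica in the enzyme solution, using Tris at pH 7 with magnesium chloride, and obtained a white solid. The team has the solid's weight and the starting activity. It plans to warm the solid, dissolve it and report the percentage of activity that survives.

The activity recovered is the starting activity multiplied by three fractions: the protein captured, the captured protein released, and the activity retained by that protein. Poor capture can therefore masquerade as heat damage.

Capture is doubtful here. Acidic proteins may yield virtually no powder in Tris, and magnesium can create solid while most enzyme remains in the liquid. Weighing cannot reveal this.

Remake the material in 50 mM glycine alone at pH 7.4, checking for pH drift. This can trap nearly all the protein, but support is limited, so run 1 mL trials beside Tris, Tris with 20 mM calcium chloride, and enzyme-free blanks. Use 1 mg/mL enzyme and prehydrolysed tetraethyl orthosilicate at 1:50. Wait an hour, spin at 14,500 × g and rinse. Choose the condition that leaves the least protein in supernatant plus rinse, then scale up, filter and dry.

Now hold powder and untreated solution at 37 °C for seven days. Release the enzyme with acidified fluoride under hydrofluoric acid precautions, and exchange the buffer. Report activity per milligram of recovered protein against unstressed enzyme, and state recovery separately.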